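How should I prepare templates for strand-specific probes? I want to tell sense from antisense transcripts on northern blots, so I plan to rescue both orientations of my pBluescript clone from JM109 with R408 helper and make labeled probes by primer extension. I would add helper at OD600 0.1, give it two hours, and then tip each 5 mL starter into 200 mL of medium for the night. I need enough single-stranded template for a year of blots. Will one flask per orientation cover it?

**Best answer:** It may, but I would change the rescue before counting on it. With DH12S and M13KO7, infection at OD600 0.1 gives several-fold less ssDNA than infection near 0.6, and the night's growth does not close the gap. Diluting the infected cells is worse, and can leave no detectable product. Your plan does both. JM109 with R408 might be more forgiving, and labs do not all get the same result here, so try one clone on a small scale first.

1. Grow duplicate 20 mL cultures with ampicillin to OD600 0.1, and another pair to 0.6.
2. Add R408 at about three plaque-forming units (pfu) per cell. That is roughly 5 × 10⁹ pfu for each thin culture and 3 × 10¹⁰ for each dense one.
3. After two hours, transfer 0.5 mL from each dense culture into 19.5 mL of fresh medium to mimic your expansion.
4. Shake everything overnight. Leave out kanamycin, since R408 carries no resistance to it.
5. Pellet the cells, precipitate particles from equal volumes of supernatant with PEG and salt, and digest with proteinase K.
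6. Run equal fractions on an agarose gel and compare the phagemid ssDNA bands, ignoring any helper DNA.

Don't count on extra helper to save a weak condition. In the DH12S system, it adds nothing once nearly all the cells are infected, and even ten phage per cell will not restore a diluted culture.

If the thin, dense and diluted cultures all yield about the same, keep your schedule. If the dense, undiluted pair wins, grow the full 200 mL of each orientation to OD600 0.6, add about 3 × 10¹¹ pfu, and leave it in that flask overnight. Purify and quantify the ssDNA, divide by the amount used per labeling reaction, and set the number of flasks from that.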